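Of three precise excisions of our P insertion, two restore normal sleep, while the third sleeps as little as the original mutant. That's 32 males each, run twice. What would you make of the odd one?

My best bet is that the third line carries a separate short-sleep variant, either from the mobilization crosses or from the starting stock. Sleep is very sensitive to background, and two independent revertants still support the insertion as the cause. With the same result in two runs of 32, I wouldn't just repeat the assay.

I'd consider three explanations, in this order:

- It differs in genetic background. Backcrossing for five or six generations to your isogenic control should restore sleep, unless the variant is tightly linked. You'll need a nearby polymorphism to follow the unmarked excision.
- The excision isn't precise. A small P remnant can pass as wild type on a gel, and a deletion that removes a primer site is invisible in a heterozygote. Even a line with a perfect junction can carry an indel of a few bases 1 to 2 kb away. Sequence the whole gene and at least 2 kb on either side of the site from homozygotes, compare with the original insertion stock, and reclassify it as a new allele if you find a disruptive lesion.
- A piece of the element reinserted elsewhere in the gene. White eyes only show that the marker is no longer expressed, so try PCR with primers for the P ends.

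The quickest way to separate these is to cross the odd line and a good revertant each to the original mutant and to your control, then run 32 age-matched male progeny per cross together. Keep the cross direction constant. Assuming the mutation is recessive and autosomal, short sleep only in the odd line over the mutant suggests the gene is still damaged, normal sleep suggests a recessive variant elsewhere, and short sleep over the control too indicates a dominant effect. Confirm any failure to complement over a deficiency, since the two lines share a parental chromosome. If it remains ambiguous and matters to the paper, sequence the line's genome.

Meanwhile, compare bout length, day and night sleep, and waking activity in your existing data, since a different pattern would favor a different cause. I'd report all three lines and support the claim with a transgenic rescue.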